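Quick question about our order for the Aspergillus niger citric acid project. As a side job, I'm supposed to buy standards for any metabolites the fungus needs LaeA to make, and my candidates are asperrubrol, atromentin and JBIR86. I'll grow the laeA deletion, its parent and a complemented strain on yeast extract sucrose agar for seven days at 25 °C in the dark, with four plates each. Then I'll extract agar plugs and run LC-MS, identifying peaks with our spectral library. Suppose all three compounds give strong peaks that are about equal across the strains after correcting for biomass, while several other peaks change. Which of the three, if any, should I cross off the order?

If I follow one of these compounds from the start, it is made by a colony on rich yeast extract and sucrose, accumulates for a week, and stays in the mycelium or diffuses into the agar. My plugs collect both, so a change in secretion shouldn't hide much. The medium itself is an implausible source of strong peaks for three specialized fungal metabolites, and carryover with the inoculum would be far too small.

Next come extraction and LC-MS. A saturated solvent or detector could flatten differences, and a library match could be an isomer. But saturation would still mean the deletion makes plenty, and three misidentifications seem unlikely. Four plates per strain are enough to expose an all-or-nothing loss. The other changing peaks, provided complementation restores them, tell me the deletion is having an effect. I would believe that these three are made without LaeA on these plates.

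What I never sample is whatever the fungus does under other conditions. LaeA influences how accessible and active biosynthetic clusters are, alongside regulators responding to carbon, nitrogen, pH, light and development. Yeast extract sucrose agar strongly encourages secondary metabolism, so it could drive a cluster hard enough to bypass a requirement that appears on leaner medium. Changes in other peaks don't exclude that, since each cluster has its own inputs. All twelve plates share one environment, and it is far from the acidic, nutrient-limited culture used for citric acid production.

That matters because my order covers any metabolite that needs LaeA, with no restriction to this agar. Equal peaks would rule out an absolute requirement while leaving a conditional one untested.

I'll cross off none of the three, and record them as LaeA-independent on yeast extract sucrose agar at seven days, 25 °C, in darkness. I'm confident of that narrow reading. Dependence under other conditions is an unproven risk, but plausible enough that one medium shouldn't remove them from the order.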